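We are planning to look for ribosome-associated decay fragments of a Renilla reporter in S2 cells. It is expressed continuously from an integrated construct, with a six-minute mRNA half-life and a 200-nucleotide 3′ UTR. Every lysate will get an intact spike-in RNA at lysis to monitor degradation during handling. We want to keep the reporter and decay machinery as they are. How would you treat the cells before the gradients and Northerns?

Most people would worry first about RNases making false fragments in the tube, but your spike-in is there to reveal that.

I would pay more attention to the fact that you are looking for half-finished products while raw material keeps flowing in. Constant inflow maintains a large stock of untouched molecules, whereas those being processed disappear quickly. In your cells, fresh Renilla transcripts will dominate the blot, and freezing ribosomes alone may leave the fragments too faint to notice. You could abandon a correct hypothesis on that evidence.

Stop transcription for about one half-life first, and then immobilise the ribosomes. The transcripts already made will begin decaying with nothing to replace them. Add actinomycin D to 5 µg/mL sixteen minutes before harvest. Six minutes later, add emetine to 100 µg/mL in the same medium. Keep to the clock, since a six-minute gap leaves about half the full-length RNA, but a twenty-four-minute gap leaves only about 6%.

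Lyse in hypotonic buffer containing 0.2% Triton X-100, clear the extract, and fractionate on 15–40% sucrose. Probe the two ends of the coding region separately, looking in the polysomes for shorter species that retain only the 3′ end.

The evidence for the enrichment is qualitative, so treat six minutes as a first guess. Try three minutes and emetine alone as well, and settle on the treatment that most favours fragments over intact RNA without making the blot too weak.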